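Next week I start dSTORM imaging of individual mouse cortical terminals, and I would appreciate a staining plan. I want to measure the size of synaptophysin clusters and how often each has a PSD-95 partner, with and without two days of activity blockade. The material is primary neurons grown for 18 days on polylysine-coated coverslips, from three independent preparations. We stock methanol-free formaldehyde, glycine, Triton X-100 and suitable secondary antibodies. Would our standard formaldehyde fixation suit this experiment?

Yes, your standard fixation suits it. The fixative becomes a concern when isolated synaptosomes are floating in a tube, because formaldehyde can then link separate particles, enlarging them and creating false pairs. Your neurons grew attached to coverslips, so their terminals are already anchored when the fixative arrives. You can follow the ordinary procedure.

1. Make up 4% formaldehyde with 4% sucrose in PBS, and warm it to 37°C.
2. Remove the medium and immediately cover the cells with fixative. Leave them for 10 to 15 minutes at room temperature, and never let them dry.
3. Rinse with PBS, quench with 100 mM glycine for 10 minutes, and wash three more times. Pipette against the wall of the well to protect the neurites.
4. Permeabilize with 0.1% Triton X-100 for 10 minutes, then block with 3% bovine serum albumin for an hour.
5. Incubate with both primary antibodies overnight at 4°C, at dilutions you have tested on spare coverslips. Wash three times.
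6. Add the secondary antibodies for an hour in the dark and wash again. Postfix in 4% formaldehyde for 10 minutes to hold the labels in place, then rinse well.
7. Image in fresh switching buffer, using fiducial beads to correct drift and align the channels.

Process treated and untreated coverslips side by side. Omit the primary antibodies from one coverslip to assess background, and stain others for each marker alone to assess crosstalk. Choose fields with similar neurite density while blinded to treatment.

Set your cluster thresholds and pairing distance before comparing conditions. You can estimate chance pairing by shifting one channel relative to the other and scoring again. Finally, summarize cluster size and paired fraction for each condition within each preparation, since the independent preparations are your biological replicates.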